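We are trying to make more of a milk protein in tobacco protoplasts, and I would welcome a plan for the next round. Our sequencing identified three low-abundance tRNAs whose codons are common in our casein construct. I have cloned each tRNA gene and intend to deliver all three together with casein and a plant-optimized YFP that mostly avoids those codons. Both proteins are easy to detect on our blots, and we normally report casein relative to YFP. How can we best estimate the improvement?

The most important change is to treat YFP as something the tRNAs might increase. Avoiding their codons does not guarantee neutrality: tRNA-Thr(UGU) boosts optimized GFP in HEK293 cells despite a near absence of its matching codon. Any similar boost to YFP would be divided out of your casein result, possibly erasing a real improvement. That behavior is established for just one tRNA and cell line, so check it in your protoplasts as follows.

1. Titrate each tRNA separately, since the genes may compete for expression. Keep total DNA constant with empty vector.
2. Run matching series containing YFP without casein, and include an unrelated tRNA.
3. Stain the membranes for total protein before probing, and divide every casein and YFP band by its lane's stain signal.
4. Divide those values by their empty-vector counterparts, and report a fold change for each protein.
5. Average independent transfections to reduce delivery noise, measuring plasmid uptake if one mixture seems consistently different.

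You can return to casein/YFP for any tRNA that leaves YFP level across doses. For the others, judge yield from step 4.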